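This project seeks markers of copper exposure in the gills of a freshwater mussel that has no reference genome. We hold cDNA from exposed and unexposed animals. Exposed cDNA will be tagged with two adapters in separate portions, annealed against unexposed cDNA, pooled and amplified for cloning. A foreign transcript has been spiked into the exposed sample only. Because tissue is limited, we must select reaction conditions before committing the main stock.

First-hybridization time and second-hybridization PEG will be evaluated jointly. Longer annealing removes more shared sequence, but it depletes the single strands needed to build amplifiable, two-adapter hybrids. Varying time alone could therefore produce blank reactions and lead us to reject the most useful durations.

First steps of 8, 18 and 45 hours will be run at 68 °C in 5% PEG. For each duration, pools will either remain at 5% or receive 55% stock, at 2.5 µl per 10 µl, to reach 15%. All will anneal for 24 more hours without renewed denaturation.

Conditions will first be scored for reproducible nested PCR product. Failures will be recorded as such, without adding cycles. For the remainder, qPCR against starting cDNA will measure the spike and several abundant and rare shared transcripts. We will adopt the condition with the greatest spike enrichment in which shared transcripts converge at low but detectable levels.

We expect to select a long first step with raised PEG. However, the guide timings derive from limited mammalian work, and an all-or-none spike probably overstates the gain for mildly induced genes.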